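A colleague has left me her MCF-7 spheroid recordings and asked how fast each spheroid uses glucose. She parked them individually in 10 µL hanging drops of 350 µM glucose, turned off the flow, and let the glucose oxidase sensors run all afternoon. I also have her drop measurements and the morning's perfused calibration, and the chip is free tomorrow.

These sensors read hydrogen peroxide, and stagnant drops can retain enough to disguise glucose loss. Tomorrow I will check with an enzyme-free electrode and spheroid-free drops. If both show little interference, her calibration can stand.

If the buildup is large, I will model both species. Peroxide alone will give me its clearance constant, kP. After subtracting background and multiplying current by the remaining volume fraction, I will fit a·exp(−kP·t) + c·exp(−kt). Taking the enzyme's share out of k leaves the spheroid's rate constant, which stays provisional until I assay some drops.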